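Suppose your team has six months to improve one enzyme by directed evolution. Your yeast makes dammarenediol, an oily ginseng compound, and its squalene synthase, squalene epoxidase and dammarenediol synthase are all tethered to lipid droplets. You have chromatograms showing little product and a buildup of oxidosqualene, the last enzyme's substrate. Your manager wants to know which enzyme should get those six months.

Most of us would start mutating the last enzyme, since its substrate is piling up. But a scarce enzyme gives the same chromatogram as a slow one. Tethered proteins seem to compete for droplet surface, and the two upstream fusions may be crowding this one out.

So before you commit, rebuild the strain with no tethers, and then with one at a time. Begin where the substrates are oiliest, with dammarenediol synthase and the epoxidase. Point each inward in one strain and outward in another, because orientation can change output. Squalene synthase uses a charged substrate and should face the cytosol. Verify placement with imaging and protease protection.

Now compare the best single with your triple, measuring both titer and protein abundance. If the single has more of the final enzyme and more product, fix the layout first, recombining only helpful fusions. The triple may hold its own, as results differ between labs, which is why you check. Then choose your evolution target from whatever bottleneck remains in the winning strain.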